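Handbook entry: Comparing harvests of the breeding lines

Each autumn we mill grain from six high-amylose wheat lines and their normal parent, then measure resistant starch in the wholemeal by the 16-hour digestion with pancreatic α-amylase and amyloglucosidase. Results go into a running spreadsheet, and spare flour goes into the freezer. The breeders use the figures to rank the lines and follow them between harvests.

1. Reserve one α-amylase lot and log its number. Changing only this reagent can double a wholemeal reading while kit controls and purified starch barely move.
2. Reassay earlier harvests beside the new one, since spreadsheet values from different or unknown lots are not directly comparable. Use identical milling, dry weights and at least three biological replicates.
3. Put stored normal and high-amylose reference wholemeals in every run to reveal shifts that kit controls miss.
4. Repeat with a second lot before quoting fold differences. Flours shift unequally, so even a ratio within one run can depend on the lot. Report conflicting results separately, and give breeders only conclusions that both lots support.
5. Overlap outgoing and incoming lots on identical flours for several runs, holding other reagents constant. For each flour, average ln(new/old) across runs, then exponentiate the mean and its confidence limits. Apply a common correction only if these factors agree across flours. Otherwise, reassay retained samples together.

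The evidence is limited, so we cannot say how often lots differ or which reads correctly.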